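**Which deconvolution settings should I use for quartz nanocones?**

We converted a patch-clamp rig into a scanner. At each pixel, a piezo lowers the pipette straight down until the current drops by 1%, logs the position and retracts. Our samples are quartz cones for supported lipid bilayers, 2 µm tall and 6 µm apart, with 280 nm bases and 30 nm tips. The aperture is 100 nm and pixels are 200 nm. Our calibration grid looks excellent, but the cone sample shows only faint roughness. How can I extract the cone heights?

Deconvolution won't recover them, because the heights are probably absent from your data. Your rig works as a hopping-mode ion conductance microscope, and it sees only surfaces that produce that 1% drop. The grid's broad terraces do so easily. A wall almost in line with the pipette leaves the current nearly unchanged, letting the pipette carry on to the quartz floor.

Start with the geometry. For height H, the wall's angle from vertical is arctan[(base − tip)/(2H)]. Yours is arctan(250/4000), about 3.6°. With tips smaller than the opening and much smaller than a pixel, you should expect an almost flat image even from perfect cones. Denser sampling gives you more chances at the apex without improving wall sensitivity.

The main fix is to approach obliquely. Remount the pipette and its piezo together so that the hops follow the pipette's axis, at perhaps θ = 35° above the surface. The opening then faces the cone's side much more directly.

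Next, increase retraction beyond H/sin θ, about 3.5 µm for an isolated cone, and make sure the piezo has travel to spare. Behind each cone will be a blind region of length H/tan θ, about 2.9 µm. Turn the sample and repeat to cover the hidden faces.

Don't be alarmed when the raw profiles look like stairs. Correct the slope and transform to the substrate's frame before reading any dimensions. Taking w backward along the pipette and u perpendicular and upward, height equals w sin θ + u cos θ.

Then rescan your grid at the new angle, since noise may be appreciably higher, and compare cone shape and pitch with electron micrographs.

This behaviour has not been widely characterised, so I can't give you a cutoff angle or rule out the pipette brushing the cones. Validate your aperture, threshold and pixel spacing on a known array, and look for damage when you finish.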